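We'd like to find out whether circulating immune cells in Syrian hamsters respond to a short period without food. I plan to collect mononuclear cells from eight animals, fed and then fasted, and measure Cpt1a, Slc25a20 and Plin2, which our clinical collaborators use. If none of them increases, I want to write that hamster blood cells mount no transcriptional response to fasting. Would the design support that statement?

No. In young male C57BL/6 mice fasted for 24 hours, those genes can stay flat or fall while decreases in Srebf1, Insig1 and Scd1 reveal a response. Labs differ on this, and in hamsters it is a risk to test. Measure both sets in paired samples collected at one time of day, confirming weight loss, elevated ketones and steady reference genes. If neither responds, investigate group size, baseline feeding, assay sensitivity and cell composition. If either moves as expected across the group, report a response and use that set.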